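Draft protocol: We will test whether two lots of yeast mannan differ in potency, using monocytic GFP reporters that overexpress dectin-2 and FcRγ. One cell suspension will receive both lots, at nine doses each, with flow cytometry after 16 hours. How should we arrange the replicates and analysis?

Comments: You are adding a stimulus to cells that carry something similar. That can leave controls already stimulated, as when platelet lysate in culture medium switches on interferon signalling before any drug arrives. Here, extra FcRγ probably makes dectin-2's recognition of the culture's glycans visible, raising the baseline. It can also blur dose discrimination.

However, you ask only whether the lots differ. Both meet the same background, and equivalent lots should give matching curves whatever its origin. Ordinary replication will do.

1. Put both dilution series on each plate, in triplicate, with shared zero-dose wells.
2. Repeat on three days with fresh dilutions.
3. Compare the fitted curves within each day.
4. Report the geometric mean EC50 ratio and its confidence interval.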